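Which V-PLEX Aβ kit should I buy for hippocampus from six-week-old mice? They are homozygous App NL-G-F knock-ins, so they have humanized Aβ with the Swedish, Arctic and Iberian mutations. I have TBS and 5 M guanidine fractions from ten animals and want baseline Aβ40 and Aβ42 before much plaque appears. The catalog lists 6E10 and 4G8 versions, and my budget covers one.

The usual approach is to consult an epitope map and reject 4G8 because Arctic sits in its binding site. The flaw is that a map cannot rank whole assays. A substituted peptide may still bind, and sensitivity also reflects background, accessibility and which peptide forms your tissue contains.

I would buy 4G8, which is reportedly the more sensitive version for young homozygous Arctic brain. Support for that is slim, and your line and age may behave differently.

Try the TBS fraction neat and the guanidine fraction at 1:20, with 250 mM guanidine in the latter's standards, and titrate from there. If you can borrow some 6E10 wells and reagents, put the same pooled extracts through both. The better kit is the one that tolerates more dilution while still quantifying, with good linearity and spike recovery. Check each peptide, since Aβ40 is scarce in your line.

Good sensitivity does not guarantee accurate concentrations. Treat yours as nominal unless you use Arctic standards, and include Aβ42/Aβ40, which cancels any under-reading shared equally by both peptides.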